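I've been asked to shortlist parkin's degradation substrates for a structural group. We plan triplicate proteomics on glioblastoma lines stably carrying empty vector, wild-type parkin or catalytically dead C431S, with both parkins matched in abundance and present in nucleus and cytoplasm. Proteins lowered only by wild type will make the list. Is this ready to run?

Unequal expression would be the usual objection, but the lines are matched. What bothers me is that we trust one alteration to remove exactly one function. Functions that share machinery can fail together, and the intended one gets all the credit. Mice lacking sympathetic nerves can seem to have faulty heat-producing fat under anaesthesia, probably because they have also lost support for the heart and lungs.

Parkin's other job is repressing transcription in the nucleus. If our mutant loses that too, proteins that are merely made more slowly will go to the structural group as substrates.

In these cells C431S does impair repression of cyclin A and B mRNAs, so it can't sort the list, and we aren't ready. I'll add intact parkin with an N-terminal nuclear export signal, confirm nuclear depletion, and titrate wild type to match it. The fusion should lose cyclin mRNA repression yet still lower cyclin B protein. I may miss substrates degraded in the nucleus, but I'll shortlist proteins that the fusion lowers without lowering their mRNA, then measure their half-lives.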